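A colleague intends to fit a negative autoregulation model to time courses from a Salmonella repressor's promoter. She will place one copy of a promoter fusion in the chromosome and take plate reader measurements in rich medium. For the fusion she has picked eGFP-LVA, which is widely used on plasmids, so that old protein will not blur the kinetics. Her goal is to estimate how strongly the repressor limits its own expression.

I would change the tag, since an empty trace could be mistaken for tight repression. There is a Salmonella strain in which LVA and AAV reporters, though usable on plasmids, give no plate reader signal from one chromosomal copy, even under a strong promoter. With the gentler ASV tag, mNeonGreen stays visible and has a half-life near an hour. Not all labs see the same thing, so she should measure brightness and decay for untagged, ASV and AAV fusions at her locus. I recommend starting with mNeonGreen-ASV and putting its measured decay rate into the model.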